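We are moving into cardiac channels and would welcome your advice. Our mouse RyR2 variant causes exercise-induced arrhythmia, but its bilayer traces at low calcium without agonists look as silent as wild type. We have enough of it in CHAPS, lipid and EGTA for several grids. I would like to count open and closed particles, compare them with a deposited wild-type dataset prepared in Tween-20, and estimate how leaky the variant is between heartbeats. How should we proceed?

Those counts cannot measure leak in the heart, because the preparation may supply its own stimulus. A sensitized skeletal receptor can be mostly open in CHAPS with lipid despite being silent in bilayers. Your Tween-20 comparison would also confound genotype with detergent.

Start by recording variant and wild type under mild stimulation. Try 2 mM ATP at 40 nM free calcium, adjusting for RyR2 until wild type opens only occasionally. This exposes differences that two silent traces conceal. If the variant is much more active, allow for an open majority on your grids.

Make your own wild-type sample with the same detergent, lipid, buffer and support, and process both pilots identically. Call states from the inner helices and gate radius. Then ask whether the more active channel in stimulated bilayers also has the larger open fraction. If so, report that the variant opens more readily under these conditions.

The evidence comes from very little work on skeletal mutants, so establish the direction of any RyR2 bias yourselves, for example by preparing both genotypes in a second detergent.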